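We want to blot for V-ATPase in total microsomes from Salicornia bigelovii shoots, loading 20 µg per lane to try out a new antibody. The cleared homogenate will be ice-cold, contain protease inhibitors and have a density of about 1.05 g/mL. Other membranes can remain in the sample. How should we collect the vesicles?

Degradation is what most people would fear, but you have cold buffer and inhibitors for that. More interesting is your use of an unusual plant with methods developed for ordinary ones, since inherited numbers assume inherited properties. Polymer chemists, for example, overstate the crystallinity of plasticized poly(lactic acid) when they assume the pure polymer's crystal form.

For that error to arise here, a borrowed density boundary would have to decide which membranes you keep. It does when tonoplast is collected above 22% sucrose, because this plant's tonoplast, at an estimated 1.11–1.13 g/mL, mostly sinks through. You, however, want all the membranes together from a lighter liquid, and extra density only helps them sediment.

Make an ordinary microsomal pellet. Spin at 100,000 × g for about an hour at 4°C, resuspend the whole pellet, measure its protein and load your gel.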